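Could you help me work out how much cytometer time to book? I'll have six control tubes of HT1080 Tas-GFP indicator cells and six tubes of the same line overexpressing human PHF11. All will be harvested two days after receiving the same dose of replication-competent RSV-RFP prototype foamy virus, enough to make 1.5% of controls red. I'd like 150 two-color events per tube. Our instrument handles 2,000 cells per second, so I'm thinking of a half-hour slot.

You'll need several hours, almost all for the PHF11 tubes. The time depends on N = k/(f × p), where k is your event target, f is the red fraction and p is the proportion of red cells showing GFP.

For controls, use p = 0.1 unless you have pilot values. Red cells are mostly green when RFP is tied to Tas, but with your RSV construct about nine in ten will lack GFP at harvest. Each control therefore takes 150/(0.015 × 0.1) = 100,000 cells, or 50 seconds.

Human PHF11 brings p down about tenfold and f about threefold. Each of those tubes takes 150/(0.005 × 0.01) = three million cells, or 25 minutes. Stopping them at the control count would leave you about five double positives apiece. Reaching 150 gives roughly 8% relative error in p, from sqrt((1 − p)/k).

Present RFP titer and p together, since titer captures only the smaller part of this inhibition. Grow enough cells to record three million per PHF11 tube after handling losses, and book three and a half hours to include setup and rinses.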